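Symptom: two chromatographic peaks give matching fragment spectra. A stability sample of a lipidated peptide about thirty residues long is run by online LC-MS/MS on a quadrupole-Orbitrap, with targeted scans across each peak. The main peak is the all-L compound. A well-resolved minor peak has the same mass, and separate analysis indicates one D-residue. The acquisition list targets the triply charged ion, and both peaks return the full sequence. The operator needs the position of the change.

Add the 4+ precursor to the target list and reacquire both peaks. Charge governs whether the site shows, whether the peptide arrives by column or by infusion. The lower charge may seem safer because its protons are less mobile, yet it can yield every sequence ion without revealing the D-residue. More scans of it are unlikely to help.

Use HCD at 20% normalised collision energy, and gather about twenty spectra per peak under identical settings, repeating injections if necessary. Assign b and y ions within 10 ppm, with charges kept apart, and express each as a fraction of the assigned total. For every doubly charged y ion, t-test the minor peak's fraction against the main peak's. If y(n) shows the greatest significant rise in a chain of N residues, report about three residues including N − n and N − n − 1.

If nothing rises, try 15% energy and check that the main peak is not being co-isolated. A site near a terminus may still stay hidden. Support comes from one peptide on one instrument, so verify your setup with a central synthetic epimer.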